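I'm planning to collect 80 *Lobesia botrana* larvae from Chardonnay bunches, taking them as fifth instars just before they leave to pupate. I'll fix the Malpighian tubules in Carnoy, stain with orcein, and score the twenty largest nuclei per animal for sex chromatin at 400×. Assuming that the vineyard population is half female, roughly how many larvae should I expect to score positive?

Your question treats the number that carry a marker as the number that will display it. Those can part company when the marker is a structure that cells reorganise as they grow. Sample at a stage when it is inconspicuous, and the count falls short even with faultless technique.

About 40 of your larvae should carry a W chromosome, but expect fewer positives, possibly far fewer. There is no established figure for the shortfall. If you called all the others male, an evenly divided population could look male-biased.

The reason is a peculiarity that not all tortricids share. Female *L. botrana* have a clear W body in the third instar, but it is tiny or absent in the big fifth-instar nuclei you intend to select. Finding none there doesn't establish a male.

Collect around the third instar and score many nuclei beside independently sexed controls of that age, or keep your date and identify testes or ovaries as you dissect. If you end up with only late-stage slides, call the negatives undetermined and keep them in the total. With F females and U undetermined among N larvae, report a female fraction between F/N and (F+U)/N.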